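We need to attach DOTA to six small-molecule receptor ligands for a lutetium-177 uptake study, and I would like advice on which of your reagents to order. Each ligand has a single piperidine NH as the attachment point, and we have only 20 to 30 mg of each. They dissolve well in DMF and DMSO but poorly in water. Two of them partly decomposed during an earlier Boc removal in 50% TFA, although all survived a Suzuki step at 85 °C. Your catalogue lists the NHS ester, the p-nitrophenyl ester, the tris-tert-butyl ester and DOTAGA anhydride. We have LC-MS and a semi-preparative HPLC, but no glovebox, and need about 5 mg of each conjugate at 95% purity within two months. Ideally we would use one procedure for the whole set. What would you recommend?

Order the NHS ester. It couples to piperidines at room temperature, needs no deprotection and can be handled without a glovebox. About 500 mg should cover all six with repeats.

Pilot each ligand on 1 mg, then use half your stock:

- Dissolve it at about 0.05 M in dry DMF with 10 equivalents of DIPEA, since the reagent is usually an acidic salt, and add 2 equivalents of ester.
- Check by LC-MS after one and three hours for a gain of 386. Add another equivalent if it stalls, and quench with water when complete, as long reactions invite side products.
- Dilute with water as far as solubility allows, purify on C18 with 0.1% formic acid to spare your sensitive ligands, and freeze-dry promptly.

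Warm the vial to room temperature before opening, and use plasticware and ultrapure water, because trace metals compete with lutetium.

The p-nitrophenyl ester is the fallback if hydrolysis outruns coupling, although it takes about two days and you must separate nitrophenol. It can leave extra nitrophenyl groups on the chelator (+121 each), so if you see these, heat the finished mixture at 70 °C for about 3 hours before quenching to convert them into product. DOTAGA anhydride also avoids deprotection, and your ligands should tolerate the warming for either reagent, but its extra carboxylate can change uptake, so use it for all six or none. I would skip the tris-tert-butyl ester, as it needs hours in stronger TFA than the treatment that damaged two of your ligands.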